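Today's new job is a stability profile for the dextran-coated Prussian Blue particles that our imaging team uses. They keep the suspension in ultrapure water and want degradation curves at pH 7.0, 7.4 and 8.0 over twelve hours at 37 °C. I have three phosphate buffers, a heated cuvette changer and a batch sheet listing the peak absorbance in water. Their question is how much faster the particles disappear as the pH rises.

Two things will lower the signal, and only one is degradation. The first is a reversible response to pH, probably from deprotonation of water bound to surface iron. It takes seconds, blue-shifts the band, and at pH 7.4 costs something like 20% of the peak. Actual breakdown runs over hours. If I normalized to the batch sheet, I would add the two together. Worse, the instant drop varies with pH, so it would pass for the very trend they want measured.

So every cuvette at every pH gets its own 100% value, read in its own buffer immediately after mixing.

I will start by warming the buffers to 37 °C and confirming their pH there. A trial dilution will locate the peak in buffer, probably around 685–690 nm, and I will hold that wavelength fixed. Each series gets a blank of its own warm, particle-free buffer. Then I add stock to one cuvette, mix, and record A₀ inside sixty seconds before touching the next.

Warmth and pH 8.0 could speed up the real loss, so I will read repeatedly for the first few minutes. Where the signal is already sliding quickly, I will extend that trace back to the moment of mixing to get A₀. Hourly readings follow, each converted as percent remaining = 100 × Aₜ / A₀ after blank subtraction. I will also monitor pH, especially at 7.0, which lies near the likely pKa of about 6.7, where drift matters most.

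I do not know the size of the step with dextran, so I will measure it instead of borrowing a number. I will also acidify a fresh aliquot back to the stock's pH and allow for the extra volume. If the original band returns, the step was reversible, and if it falls short, I should suspect some true loss.

Particles in water will serve only as a separate stability control. I will label the curves as absorbance estimates of material surviving since mixing.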